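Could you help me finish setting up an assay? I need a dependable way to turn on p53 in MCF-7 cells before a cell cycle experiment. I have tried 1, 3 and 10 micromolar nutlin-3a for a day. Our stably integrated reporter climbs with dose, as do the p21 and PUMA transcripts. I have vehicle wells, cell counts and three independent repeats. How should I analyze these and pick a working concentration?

You can read these results as p53 activation and choose a dose from the data you have.

A reporter and its matching transcripts can mislead together when a compound intercalates into DNA and destabilizes nucleosomes, since both may then rise without p53. Labs disagree about how widely that happens, so check it with matched knockout cells if you later work with an intercalator. Nutlin-3a, however, binds MDM2 and prevents it from targeting p53 for degradation. It does not act by intercalation, so the ordinary analysis applies.

1. Subtract the blank from each reporter reading and divide by cell number.
2. Divide each treated value by the vehicle value from the same experiment.
3. Normalize the qPCR to stable reference genes and calculate expression relative to vehicle.
4. Plot both readouts against dose, showing each independent repeat.
5. Choose the lowest concentration that gives strong, reproducible induction while leaving enough healthy cells to analyze.

Then go ahead with your cell cycle experiment, keeping the solvent concentration equal across wells.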